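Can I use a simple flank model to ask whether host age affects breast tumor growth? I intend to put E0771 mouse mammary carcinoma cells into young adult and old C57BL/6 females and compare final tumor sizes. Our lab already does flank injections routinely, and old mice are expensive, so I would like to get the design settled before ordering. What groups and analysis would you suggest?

Implant each age group at two sites, the flank and the fourth mammary fat pad, using separate mice for each.

The reason comes from human MDA-MB-231 cells in immunodeficient mice. Rag1-null strain background affects their growth in the flank without a detectable effect in the fat pad. Loss of stromal integrin α11 does the reverse, although some subcutaneous effect cannot be excluded. Those patterns do not establish what age does to E0771, but they make it unsafe to read one negative site as "the host makes no difference."

Here is how I would run it:

1. Set up young flank, old flank, young fat pad and old fat pad groups. Randomize to site within each age, and size the groups for an interaction, which generally takes more animals than a simple comparison.

2. Use females throughout, with one cell preparation, dose and volume. Match the implantation procedure and pain relief. If only the fat pad animals have surgery, you cannot separate surgery from site.

3. Choose one collection day that should fall before any group reaches its humane limits.

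4. At collection, check where each tumor actually grew and weigh it under a coded label. Calipers can give misleading sizes in the fat pad.

5. Fit log weight to age, site and age-by-site interaction. Report the old-to-young ratio at each site with its confidence interval. The interaction tests whether those ratios differ, which significance at just one site does not establish.

If you hope to economize in later experiments, treat this as your pilot. A similar age gap at both sites, estimated precisely, lets you use either under the same conditions. Different ratios, broad intervals or no gap at all mean keeping both.

Order for four groups, and describe any negative finding as applying to the site where you measured it.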